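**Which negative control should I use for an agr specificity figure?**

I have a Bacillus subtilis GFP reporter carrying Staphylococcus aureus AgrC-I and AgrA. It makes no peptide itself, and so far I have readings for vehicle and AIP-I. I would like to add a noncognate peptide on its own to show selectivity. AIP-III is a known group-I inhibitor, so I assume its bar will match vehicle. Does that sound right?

**Best answer:** Use AIP-II, which should sit at or below vehicle. Some native inhibitors activate in B. subtilis, and AIP-III should score near 0.7 when you calculate (sample − vehicle)/(AIP-I − vehicle) from blank-corrected fluorescence per OD600. Also expect short bars, since basal AgrA activity can hold AIP-I to about twice vehicle. These sizes rest on limited evidence, so pilot your construct.

Run each peptide both alone and against AIP-I, and confirm important effects in an S. aureus reporter. Activation in your strain does not overturn AIP-III's established native inhibition.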